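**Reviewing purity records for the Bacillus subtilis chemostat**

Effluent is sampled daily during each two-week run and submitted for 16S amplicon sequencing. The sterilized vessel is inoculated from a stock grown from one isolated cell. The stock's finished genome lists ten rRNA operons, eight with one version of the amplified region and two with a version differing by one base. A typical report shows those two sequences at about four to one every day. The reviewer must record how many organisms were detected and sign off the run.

Record the two sequences as one organism and complete the normal review. A constant ratio would be insufficient grounds for this in a community of unknown membership, where separate species can track each other and both variants would have to be classified and sought in whole genomes. Here the culture descends from one cell whose finished genome contains both sequences. Their common origin is already known, so no further search is needed.

1. **Inspect the controls.** Read the extraction blank and the no-template PCR first, because reagent DNA and carryover between libraries can add traces that never lived in the vessel.
2. **Check the depth.** Resequence any sample below the laboratory's minimum read count, since a shallow library can miss a minor contaminant.
3. **Add the two expected variants together.** Enter their sum on one line under the stock's name, as both are products of its chromosome.
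4. **Note their ratio.** Eight copies and two copies predict about four reads to one. Modest daily scatter is expected from sampling and amplification and requires no action.
5. **Review any remaining reads.** Follow up a sequence that exceeds the levels in the blanks or increases over successive days, because a growing contaminant tends to appear that way.
6. **Consult the routine plates and microscopy.** Bacterial 16S primers are not designed to detect yeasts or molds, so these observations cover a gap in the sequencing.
7. **Sign off the run.** When the controls pass and nothing else appears, write that one organism was detected, consistent with the inoculum. Include the read depth and stock identifier so that a later reader can judge the sensitivity and see why two sequences were entered on one line.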